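A domain swap in the fly receptor Robo3 is meant to prevent its cleavage, revealing whether signalling needs the cut. For unknown reasons, cleavage continues. Meanwhile, the receptor loses a partner that increases its presence at the cell surface, so feeble signalling could be misread as a need for cleavage.

The S94A mutation is meant to separate the gene regulator YAP from its partner TEAD. It also weakens association with SRF, making some SRF-dependent responses look TEAD-dependent. In both cases, the tool's label omits part of what it does.

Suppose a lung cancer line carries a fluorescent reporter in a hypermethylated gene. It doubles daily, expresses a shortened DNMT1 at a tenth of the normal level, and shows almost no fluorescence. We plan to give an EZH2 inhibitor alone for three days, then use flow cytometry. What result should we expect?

Notice that a protein with several roles has been both shortened and depleted. Either change can disturb more roles than the intended one.

| Alteration | Function in mind | Also affected |
|---|---|---|
| Robo3 swap | Cleavage | Surface regulation |
| YAP S94A | TEAD binding | SRF association |
| Reduced DNMT1 | DNA methylation | Probably recruitment of histone-modifying repressors |

A student thinking only of methylation would predict no response, and would take any fluorescence as evidence of demethylation. Both judgements give methylation too much credit for keeping the gene off.

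Learn this particular fact: in colorectal cells with scarce, truncated DNMT1, retained methylation does not mean intact silencing. EZH2, EED or class I HDAC inhibitors alone can induce roughly tenfold or more without demethylation, while parental and UHRF1-hypomorphic cells respond much less.

That evidence comes from one background, so in lung cells, induction with unchanged methylation is a suspicion. Test it with a dose series around 1 µM tazemetostat for 72 hours in mutant and parental cells. Divide by each line's vehicle signal, and bisulfite-sequence the promoter.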